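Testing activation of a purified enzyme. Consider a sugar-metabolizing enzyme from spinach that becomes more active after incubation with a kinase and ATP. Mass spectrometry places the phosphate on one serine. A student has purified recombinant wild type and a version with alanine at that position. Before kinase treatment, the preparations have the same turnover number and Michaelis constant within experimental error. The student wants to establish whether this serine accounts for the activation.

The standard test asks whether the alanine mutant still responds, and its weakness is that alanine sometimes disables the enzyme outright. A disabled enzyme stays unresponsive whatever the phosphate normally does. For that reason, an untested site calls for both alanine and glutamine, with the choice made by basal activity. Here the untreated preparations have matching kinetics. Alanine has already met the requirement, and the student should use it.

Incubate equal amounts of each protein with ATP, with and without kinase, and measure initial rates under identical conditions. Include a blank containing kinase but no test enzyme, and subtract any background. Report specific activities as well as fold activation. Confirm that the kinase is active in both mixtures and that the mutant incorporates less phosphate than wild type.

If wild type speeds up while the mutant stays at its normal starting rate, the result supports activation through this serine. If both speed up equally, the serine is dispensable under these conditions. A partial response suggests that it contributes alongside another mechanism.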